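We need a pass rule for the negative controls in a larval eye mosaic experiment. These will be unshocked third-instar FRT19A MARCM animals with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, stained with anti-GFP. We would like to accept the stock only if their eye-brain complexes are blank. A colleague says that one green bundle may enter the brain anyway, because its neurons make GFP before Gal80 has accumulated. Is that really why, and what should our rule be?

That explanation is only a possibility, as the cause is unknown. The rule follows from anatomy instead.

In shocked animals, signal comes from clones plus Bolwig's nerve, which stains despite Gal80. Clonal axons have cell bodies in the eye disc, whereas the nerve merely crosses it on the way from the mouth-hook region to the brain. Therefore, disc cell bodies are what a control should be judged by.

Scattered green cells suggest leaky FLP, and uniformly green photoreceptors call for verifying Gal80. If controls are blank, confirm an intact nerve and labeled clones in shocked siblings, then proceed. If only the nerve stains, accept the stock and score only axons traceable to green disc cells.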